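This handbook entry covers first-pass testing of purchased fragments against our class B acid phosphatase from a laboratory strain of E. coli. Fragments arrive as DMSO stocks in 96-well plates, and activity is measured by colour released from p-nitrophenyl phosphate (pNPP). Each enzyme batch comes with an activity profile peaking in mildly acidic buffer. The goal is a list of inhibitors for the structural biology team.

1. Make twin plates, using 50 mM acetate at pH 5.6 and Tris at pH 8. Screening only at peak activity can lose inhibitors, because a ligand may look weak or even stimulatory there yet inhibit at pH 8.
2. Give both 100 mM NaCl, 1 mM MgCl₂ and 0.01% Triton X-100, so that additives match.
3. Find a linear interval with 15 nM enzyme and 1 mM pNPP. Extend slow incubations, since the slower plate may reveal more inhibition.
4. Put every fragment on both plates at 100 µM, and at 1 mM if soluble, because fragments often bind weakly.
5. Quench 60 µL in 100 µL of 3 M NaOH to equalise nitrophenol's colour response, and read at 405 nm.
6. Subtract enzyme-free blanks and divide by the same plate's DMSO rate, because baseline activities differ.
7. Pass on anything that reproducibly inhibits beyond control scatter on either plate, stating the pH. Averaging could cancel opposite effects.

Outright reversal is sparsely documented, so let the paired plates show whether it occurs here.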